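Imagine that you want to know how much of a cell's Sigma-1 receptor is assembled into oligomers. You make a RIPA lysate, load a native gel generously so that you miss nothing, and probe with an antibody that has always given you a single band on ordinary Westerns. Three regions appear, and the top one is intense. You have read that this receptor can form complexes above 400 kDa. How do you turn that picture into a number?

Begin by asking what you would see if the cells had no receptor at all. Run knockout lysate in the next lane, and you may well find that top region looking just as intense. Under these conditions it is probably background, although its source is unknown. Your ordinary Western tested the antibody against unfolded proteins, and a native gel offers it quite different surfaces.

Next, drop the load from around 60 to 25 micrograms. The top should fade, though that is only supporting evidence. Then give living cells an antagonist, say two micromolar BD-1047 for three hours, and look for signal leaving the bottom region and arriving in the middle.

If those two regions respond, and vanish in the knockout, call them protomers and oligomers respectively. Your number is the middle divided by the sum of middle and bottom. Were you to count background as strong as both together, a true 10 percent would become 55.

The evidence for this pattern is limited, so run the knockout in your own system. And remember that your number describes only what survived extraction.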